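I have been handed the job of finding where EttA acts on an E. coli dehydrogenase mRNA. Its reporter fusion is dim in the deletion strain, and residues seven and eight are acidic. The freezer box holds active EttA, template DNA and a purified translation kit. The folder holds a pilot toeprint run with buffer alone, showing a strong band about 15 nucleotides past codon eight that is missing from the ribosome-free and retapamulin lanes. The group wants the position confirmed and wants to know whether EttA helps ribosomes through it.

Most people would start by adding EttA and looking for a band that fades. Before I do that, I should ask whether there will be a band to lose.

That comparison fails when an early acidic peptide destabilises the ribosome, which probably leaves the message before reverse transcriptase arrives. Both lanes can then be blank at a real site. In that case I would add the ATPase-deficient mutant EttA-EQ2 to capture the complex. But my pilot already shows a strong internal band with buffer, and it requires elongating ribosomes. They are staying put, so I have no reason to purify the mutant. The ordinary comparison will do.

1. I will prepare the native template and a version with the two acidic residues changed to asparagine or glutamine.
2. I will translate each with 5 µM active EttA or an equal volume of its storage buffer. That makes four core reactions, with matched incubation and primer extension conditions.
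3. For each template, I will include a retapamulin reaction to mark initiation, a ribosome-free reaction to reveal stops caused by the RNA itself, and a sequencing ladder.
4. I will count about 15–16 nucleotides upstream from the toeprint to assign the P-site codon.
5. I will compare the two buffer lanes first. I can call the band motif-specific only if neutralising the residues removes it.
6. I will then compare buffer with EttA on the native template. If EttA clears the band, that indicates a stable stall that it rescues. If the band persists, I will check the protein's activity before concluding anything.
7. I will mutate the residues individually in the reporter and measure expression with and without EttA.

The last step matters because the P site can land on an acidic codon or its neighbour. The gel will tell me where the ribosome waits, and the reporter will tell me which residue is responsible.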